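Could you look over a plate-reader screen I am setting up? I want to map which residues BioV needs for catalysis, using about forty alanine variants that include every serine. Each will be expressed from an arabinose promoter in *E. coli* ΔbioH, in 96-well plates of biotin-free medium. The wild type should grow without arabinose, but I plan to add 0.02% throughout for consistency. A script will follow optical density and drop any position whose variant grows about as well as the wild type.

Give every variant wells without arabinose, and have the script make its decision from those. Induced BioV supports biotin-free growth even when its catalytic serine has been changed to alanine. Without inducer, that mutant fails on agar while the wild type and the other serine mutants grow. I would expect the same trouble in liquid, in which case your script would drop the nucleophile.

1. Make biotin-free M9 with 0.2% glycerol as the carbon source, 0.05% vitamin-free Casamino acids and 0.1 U/mL avidin. Split it, and add 0.02% arabinose to one portion. Prepare a third medium with biotin and no avidin to check viability.
2. Grow the starter cultures without arabinose, wash them free of biotin, and inoculate all three media at the same low density. Put the wild type and empty vector on every microplate.
3. Check the controls first. The wild type must grow in the uninduced selective wells, and the vector must not. If the wild type turns out to need arabinose in this format, raising the dose from zero to the least that supports it might preserve the distinction. If every variant grows uninduced, glucose or a lower-copy plasmid is worth an attempt.
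4. Sort the viable variants into three groups. Those growing in both selective media have lost a residue that is not essential here. Those growing in neither are defective, and need a check for soluble protein. Those growing only with arabinose are also defective, and this is the pattern to expect from loss of the nucleophile.
5. Purify the variants in that last group and assay them beside the wild type at 3, 10, 30 and 100 nM. Stay within that range, since the serine mutant does cleave substrate above about 300 nM.

Change the script so that a position is dropped only when its variant grows alongside the wild type without arabinose.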